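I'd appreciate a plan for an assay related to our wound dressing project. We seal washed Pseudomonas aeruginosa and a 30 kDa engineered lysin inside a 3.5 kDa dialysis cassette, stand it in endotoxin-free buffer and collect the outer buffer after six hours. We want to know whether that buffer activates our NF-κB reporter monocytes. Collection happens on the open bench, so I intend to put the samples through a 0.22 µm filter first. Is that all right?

A hasty verdict would reject your filter and expose the cells to bench contaminants for no gain. Filtration is a concern when supernatant comes straight from lysin-killed bacteria. There it can wipe out the signal, possibly by retaining aggregates of enzyme and debris, although the evidence is limited. Your sample has already crossed a 3.5 kDa membrane, whose pores are far smaller than the filter's. Any such aggregates remain in the cassette, so filter as you intended.

1. Check that the cassette is intact, mix the outer buffer and pass it through a sterile, low-binding 0.22 µm filter into an endotoxin-free tube. Do this in the cabinet.
2. Prepare control cassettes holding buffer only, lysin only and untreated bacteria. Collect and filter their outer buffers identically. These show what the membrane, the enzyme stock and ordinary bacterial shedding contribute.
3. Put about 50,000 monocytes in 180 µL into each well and add 20 µL of sample. Use triplicate wells at several dilutions, and incubate for 20 hours with antibiotics that cover your strain.
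4. Include known agonists. Small peptidoglycan fragments are plausible ingredients of your sample, so add NOD1 and NOD2 agonists to learn whether your line can detect them.
5. Read the reporter and measure cell viability, because toxicity could pass for weak stimulation.
6. Divide each sample's signal by that of the buffer-only cassette control, using readings within the linear range. Compare treated with untreated bacteria, and repeat with independent cultures.

Report the result as the activity of material that diffused out of the cassette in six hours. It does not describe the whole lysate inside, but for the question you asked, the filtered buffer is the right sample.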